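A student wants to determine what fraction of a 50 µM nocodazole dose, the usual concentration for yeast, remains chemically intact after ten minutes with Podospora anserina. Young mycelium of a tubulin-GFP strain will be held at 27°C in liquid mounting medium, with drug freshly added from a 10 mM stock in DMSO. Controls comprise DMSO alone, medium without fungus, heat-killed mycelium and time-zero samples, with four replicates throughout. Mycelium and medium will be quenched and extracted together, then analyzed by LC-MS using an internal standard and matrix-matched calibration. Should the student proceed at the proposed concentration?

A 50 µM dose from a 10 mM stock brings in 0.5% DMSO, which is modest for a ten-minute exposure and is covered by the solvent control. The concentration is borrowed from yeast, and Podospora may respond to much less, but the student is measuring surviving molecules, so the dose needn't be the best one for microtubule work.

Suppose nearly all the nocodazole comes back intact. It is poorly soluble in water, and some could have precipitated or stuck to the hyphal walls without ever meeting an enzyme. That would matter for a claim about dissolved or intracellular drug. Here, though, precipitated and bound nocodazole are both chemically intact, and extracting the mycelium and medium together properly counts them. A high dose might also saturate metabolism or disturb the fungus, leaving a larger fraction than a low dose would. That would still be the true answer for 50 µM, which is the dose being asked about. A breakdown product is unlikely to pass for the parent when both retention time and mass are used to identify it.

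Suppose instead that much of the drug disappears. Uptake alone can't explain that, because the cells are in the extract. Poor recovery from biomass should show up in the time-zero and heat-killed samples, while instability in the medium or loss to the vessel should show up without fungus. Suppression of the MS signal by fungal material is handled by the internal standard and matrix-matched calibration. Quenching fixes the end of the exposure, and any rapid loss during processing would also affect time zero. A loss confined to living mycelium would therefore be reasonable evidence of transformation by the fungus, with four replicates showing how small a change can be resolved.

The GFP tag has no bearing on identifying the compound, and whether the microtubules actually depolymerize doesn't alter the accounting. I see nothing here that a dose series or solubility test would need to settle first. The student should proceed at 50 µM as designed.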